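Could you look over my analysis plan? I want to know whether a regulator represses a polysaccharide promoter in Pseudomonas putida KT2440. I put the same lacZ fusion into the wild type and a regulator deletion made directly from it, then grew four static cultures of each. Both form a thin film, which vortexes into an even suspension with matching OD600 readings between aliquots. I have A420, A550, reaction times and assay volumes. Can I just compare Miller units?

Your films disperse evenly with all their matrix genes in place, so yes, the ordinary comparison is right.

Extra strains become necessary when someone deletes a matrix biosynthesis gene to stop clumping. That deletion can alter the regulator's effect on the promoter, even when both strains share it, so the result has to be checked in matrix-producing cells. You are already measuring those cells, and your matching aliquots support using OD600 as the denominator.

For each culture, calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Average any repeated aliquots so that each independent culture counts once. Compare the strains with a t test on log activity, and report the mutant-to-wild-type ratio with its confidence interval. Give the absolute difference too, since a large ratio can conceal a tiny change in a weak promoter.

A clear rise in the mutant supports repression, direct or indirect, under your static conditions. You have no further strains to build.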